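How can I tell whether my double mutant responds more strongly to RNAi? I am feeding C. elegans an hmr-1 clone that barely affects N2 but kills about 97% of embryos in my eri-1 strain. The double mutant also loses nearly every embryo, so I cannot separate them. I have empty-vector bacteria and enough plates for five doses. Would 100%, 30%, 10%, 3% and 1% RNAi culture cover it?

Best answer: Your first step could skip the whole transition. Since N2 barely responds, eri-1 may only just cross the threshold for lethality, and replacing a third of the culture could remove most of the phenotype. Mix density-matched cultures at 100%, 85%, 75%, 67% and 50% RNAi by volume. Take the strongest mixture leaving eri-1 at roughly 5–20% lethality, since you only need room for an increase. Compare the double with both singles there, on one plate batch. Evidence for such steepness is thin, so check your pilot and go lower if lethality stays high at 50%.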